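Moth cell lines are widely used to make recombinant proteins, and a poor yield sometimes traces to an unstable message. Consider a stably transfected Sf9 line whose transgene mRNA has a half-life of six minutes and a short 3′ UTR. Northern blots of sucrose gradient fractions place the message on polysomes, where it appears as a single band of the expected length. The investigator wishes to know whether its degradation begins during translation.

A growing culture continually replaces the transcripts it destroys. Intact molecules consequently dominate the blot, even when ribosomes are immobilized before lysis. Intermediates become easier to see if synthesis is interrupted while existing messages continue into decay.

The critical choice is the length of the interruption. Full-length RNA declines roughly as 2^(−t/half-life), so one half-life preserves half of it, whereas four preserve only a sixteenth. Begin with one.

For this line, apply actinomycin D at 5 µg/mL. Six minutes later, without washing, add emetine at 100 µg/mL to prevent ribosome runoff. After ten more minutes, lyse in hypotonic buffer containing 0.2% Triton X-100 and resolve the cleared extract on 15–40% sucrose. Hybridize separately with 5′ and 3′ coding-region probes. Truncated polysomal RNA recognized only by the latter indicates 5′ to 3′ decay behind ribosomes.

These conditions derive from limited, qualitative work in fly cells. In another species, compare them with a briefer interval and with emetine alone, and verify that the polysome profile survives the shutoff. The approach is untested for stable messages.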